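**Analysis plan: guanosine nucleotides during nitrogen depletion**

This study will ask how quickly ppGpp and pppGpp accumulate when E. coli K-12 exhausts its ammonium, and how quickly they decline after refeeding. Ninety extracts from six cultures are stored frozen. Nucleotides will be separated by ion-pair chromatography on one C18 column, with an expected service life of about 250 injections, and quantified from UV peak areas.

Standard practice would rely on solvent washes throughout that service life, but ppGpp can split after 30–50 injections and be underestimated, probably because divalent metals accumulate. We will therefore flush a pH-compatible column with 50 mM EDTA, pH 8.0, every 20–25 injections, between rinses of 5% acetonitrile, and then re-equilibrate it. Because this interval is provisional, a ppGpp standard will be checked every tenth injection. If extracts spiked at expected concentrations remain unquantifiable despite washing, ppGpp and pppGpp will be measured in a separate anion-exchange run.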